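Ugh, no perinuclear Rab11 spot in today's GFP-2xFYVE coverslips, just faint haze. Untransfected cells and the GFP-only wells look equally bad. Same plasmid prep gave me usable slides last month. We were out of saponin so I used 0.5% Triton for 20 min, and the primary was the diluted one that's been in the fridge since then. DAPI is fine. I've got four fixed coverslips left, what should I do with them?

Restain two with fresh primary and gentler permeabilisation. Since untransfected cells look equally bad, the likely culprits are the Triton, which can extract Rab11, and the month-old antibody dilution.

Borrow saponin if you can, and use 0.05 to 0.1% in PBS with 1% BSA throughout blocking, antibodies and washes. Otherwise, use 0.1% Triton for 3 to 5 minutes. Incubate in primary overnight at 4°C, and keep the other two in cold PBS.

If the spot returns, stain the rest identically. If not, try another secondary and Rab11 antibody on one spare. Should all four have already seen the harsh Triton, try fresh primary on one, but plate new cells today, because extraction is irreversible.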